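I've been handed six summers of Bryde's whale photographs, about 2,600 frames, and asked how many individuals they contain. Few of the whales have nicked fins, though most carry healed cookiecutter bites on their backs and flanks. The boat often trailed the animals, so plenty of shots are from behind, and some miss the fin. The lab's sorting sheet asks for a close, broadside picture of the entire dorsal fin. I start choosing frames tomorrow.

These identities will rest on bites, and hollows can show better obliquely, probably through shading. That sheet was designed for fin outlines, so following it could make me count one whale twice. I'll keep every frame with readable detail, whatever its angle or distance. For scars, I'll add only focus (1, 4, or 9) and contrast (1, 3, or 9), with lower being better and 12 or more poor. Angle and fin visibility enter a separate fin grade. The oblique benefit is unmeasured, so I'll match a subset with and without those frames.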